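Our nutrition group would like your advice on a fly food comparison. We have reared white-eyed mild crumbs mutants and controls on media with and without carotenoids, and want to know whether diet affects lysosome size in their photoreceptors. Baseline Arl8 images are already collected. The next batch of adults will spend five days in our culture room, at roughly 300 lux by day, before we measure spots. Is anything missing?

Move every group to 12-hour days at 2,100–2,500 lux with fully dark nights. The mutant's Arl8 enlargement requires both vitamin A and light, so a dim room could make diet seem irrelevant. This allele tolerates ten days of that cycle, though other mutants need their own exposure pilots. The dimmest workable setting is unknown, so first confirm that carotenoid-fed controls show Arl8 rows near the rhabdomere bases and that fed mutants retain intact rhabdomeres. Then divide mutant spot size by the control mean within each diet, expecting an increase only with carotenoids.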